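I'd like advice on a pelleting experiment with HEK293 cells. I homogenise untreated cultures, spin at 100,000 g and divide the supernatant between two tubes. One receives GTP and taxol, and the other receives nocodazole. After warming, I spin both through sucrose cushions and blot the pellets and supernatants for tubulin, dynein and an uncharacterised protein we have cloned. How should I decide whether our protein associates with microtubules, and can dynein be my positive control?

The usual approach treats the nocodazole pellet as background, and its weakness is that the drug can sometimes change that background. This happens when living cells are treated and then extracted on the dish. Their nuclei remain, and dynein, dynactin, BICD2 and LIS1 can increase in the residue, apparently through recruitment to the nuclear envelope.

Your first spin removed the nuclei before either drug was added, so that route is closed. Go ahead with the standard comparison, using dynein as a positive control.

Load matching proportions of each pellet and supernatant, and keep the bands within the linear range of detection. For each protein, calculate pellet/(pellet + supernatant), then subtract the nocodazole value from the taxol value. Confirm that tubulin and dynein pellet preferentially with taxol. Do not supplement the mixture with ATP, which releases dynein from microtubules.

If your protein follows them in independent preparations, you have evidence of microtubule association, although another cytosolic protein could bridge the interaction. A negative result would leave weak binding possible.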